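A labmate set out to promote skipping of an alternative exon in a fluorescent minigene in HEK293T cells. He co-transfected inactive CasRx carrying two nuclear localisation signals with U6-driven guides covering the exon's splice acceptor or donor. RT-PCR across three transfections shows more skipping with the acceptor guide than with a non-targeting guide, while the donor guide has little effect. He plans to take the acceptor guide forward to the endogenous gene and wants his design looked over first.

His design is appropriate, and he should proceed. Guide expression becomes a concern when Cas13 has to work in the cytoplasm, for example to obstruct translation or protect a miRNA site. U6 guides stay mostly nuclear, so those applications benefit from a modified U1 cassette that exports the guide.

Here the target is pre-mRNA being spliced in the nucleus, and the protein is directed there as well. Guide, protein and substrate already share a compartment. Exporting the guide would move it away from its target, so he should keep U6 and the nuclear CasRx.

The weak donor guide is most plausibly a matter of spacer quality or position. He can try neighbouring spacers if he wants a second effective guide.

For the endogenous gene, he should confirm that the spacer matches, amplify with primers in the flanking exons, and calculate the skipped fraction as skipped product divided by skipped plus included product. Comparing this with the non-targeting control across independent transfections, and sequencing the shorter band, will answer his question.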